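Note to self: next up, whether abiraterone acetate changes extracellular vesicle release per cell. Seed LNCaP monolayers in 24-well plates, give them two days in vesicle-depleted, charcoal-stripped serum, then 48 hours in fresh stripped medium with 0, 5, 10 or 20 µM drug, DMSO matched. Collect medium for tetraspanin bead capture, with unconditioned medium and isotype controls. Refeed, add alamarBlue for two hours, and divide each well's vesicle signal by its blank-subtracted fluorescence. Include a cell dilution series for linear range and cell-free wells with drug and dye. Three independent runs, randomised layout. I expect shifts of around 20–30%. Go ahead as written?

Vesicle-depleted serum and unconditioned medium take care of background particles, and isotype controls cover nonspecific capture. Matched DMSO and a randomised layout deal with solvent and position effects. Stripped serum will slow LNCaP growth, but it does so in every arm. The collection side is therefore reasonably protected, which leaves the number that each vesicle signal is divided by.

AlamarBlue measures resazurin reduction. It stands in for cell number when each cell reduces dye at about the same rate, as in a dilution series of identically treated cells. Here the wells will differ by 48 hours of exposure to a steroidal drug at up to 20 µM. Abiraterone interferes with steroid metabolism and androgen receptor signalling, which regulates metabolism in LNCaP, and these concentrations may also cause more general stress. Reducing activity per cell could therefore change with dose. The dilution series establishes linearity without testing that assumption, and cell-free wells detect only direct chemistry between drug and dye. Refeeding removes most of the drug, but will not necessarily reverse two days of cellular adaptation within two hours.

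The size of the expected effect makes this matter. If treated cells reduced 20% less dye each and released exactly as many vesicles as controls, the ratio would rise by 25%, squarely within the predicted range. An equal fall in both quantities would hide a real effect. Such a bias is not certain, but it could follow dose and recur in all three runs, so replication would not expose it. Normalising to total protein would leave a similar weakness if cell size changed.

Go ahead with the culture and vesicle capture as planned, but replace the alamarBlue denominator with a direct cell count in the same wells. After collecting the medium, add fixative gently without preliminary washes, since LNCaP cells detach easily, then stain with Hoechst and count intact nuclei across tiled images. Report vesicle signal per counted cell. The dye incubation and its two sets of controls can then be dropped, which offsets much of the imaging time.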